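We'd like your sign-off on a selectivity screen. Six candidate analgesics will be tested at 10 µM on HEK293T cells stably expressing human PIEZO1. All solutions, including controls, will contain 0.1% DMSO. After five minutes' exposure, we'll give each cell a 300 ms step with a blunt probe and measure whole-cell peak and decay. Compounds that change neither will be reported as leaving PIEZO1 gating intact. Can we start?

People often ask about solvent effects on the membrane, but your DMSO is matched throughout.

What troubles me is clearing a compound because a response still dies away, when the input may be dying away too. A compliant object pushed to a set depth bears less and less force as it settles. Whatever reports that force can fall silent even with its own shut-off disabled.

Your cells will settle during those 300 ms, and PIEZO1 probably deactivates as they do. A compound that weakens inactivation could therefore leave the decay looking ordinary, and you would clear it wrongly. Even strongly impaired mutants can pass as wild type when poked. Findings vary among laboratories, so treat this as a possibility to test for your compounds.

Keep the probe for amplitudes, and put all six through cell-attached pressure clamp, especially the apparently clean ones. Include compound in both the pipette and the high-potassium bath, and hold at −60 mV. Step suction for 500 ms in 5 mmHg increments to about −80 mmHg. Use the peaks to detect sensitivity shifts, then compare peak over end-of-step current with vehicle at three near-saturating pressures.

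Next, test whether the closed channels are really inactivated. Give −60 mmHg, allow ten seconds' recovery, and repeat it directly after 500 ms at −20 mmHg. Controls should lose roughly half their peak, and a smaller loss suggests impaired inactivation. Report inactivation as unaffected only if both tests agree with vehicle, and name the stimulus.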